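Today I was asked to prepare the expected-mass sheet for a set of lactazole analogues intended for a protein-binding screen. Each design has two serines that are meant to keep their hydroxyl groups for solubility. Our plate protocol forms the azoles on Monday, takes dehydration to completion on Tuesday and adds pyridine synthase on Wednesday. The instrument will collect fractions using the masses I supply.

I can't just copy the design masses. On Tuesday nothing closes the ring, so even sluggish serines have time to dehydrate, whatever azoles are present. I'll count every free serine as reacting, which puts these products 36.022 Da below design, and consider threonines too. Measuring Tuesday's linear peptides will test that. My sheet will cover each water step down, plus one above design, since moving the synthase to Tuesday could leave a dehydration unfinished. Analogues may behave differently from lactazole, so I'll compare both schedules with adding everything on Monday.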